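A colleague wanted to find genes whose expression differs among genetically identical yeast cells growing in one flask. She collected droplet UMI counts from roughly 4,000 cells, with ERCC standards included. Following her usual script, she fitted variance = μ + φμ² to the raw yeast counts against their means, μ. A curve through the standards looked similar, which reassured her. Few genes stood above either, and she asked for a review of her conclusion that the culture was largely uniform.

The conclusion is premature, because both curves can overstate technical noise. The yeast fit absorbs the biological variation she is seeking, along with unequal depth, which alone contributes φ = var(N)/mean(N)² for droplet totals N. Agreement with the standards proves little, since ERCCs can be far noisier than endogenous transcripts even when every droplet receives identical RNA.

She should discard the standards and calculate a Poisson expectation. With k_i as a gene's count and N_i as the yeast-only total in each of n cells, she needs M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Technical noise gives V/M near one, with nothing to fit. Comparing her ratios with repeated Poisson(N_i × M) simulations will provide a threshold at her chosen false discovery rate. Many genes may pass, so the size of each ratio matters too.

On a log-log plot, rare transcripts should hug V = M. Abundant ones will probably rise above it, and she should leave that rise alone. Not every lab finds such clean Poisson noise, so she should test it on encapsulated yeast RNA, remembering that this cannot reveal inconsistent cell lysis.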